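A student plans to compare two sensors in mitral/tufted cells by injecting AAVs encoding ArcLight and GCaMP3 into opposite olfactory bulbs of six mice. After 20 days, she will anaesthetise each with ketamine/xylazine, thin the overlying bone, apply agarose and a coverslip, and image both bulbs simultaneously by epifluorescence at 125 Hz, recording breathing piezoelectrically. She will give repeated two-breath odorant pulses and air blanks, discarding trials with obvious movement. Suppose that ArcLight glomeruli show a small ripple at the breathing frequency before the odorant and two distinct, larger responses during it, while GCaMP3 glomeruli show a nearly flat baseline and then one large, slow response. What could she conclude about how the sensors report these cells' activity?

The two sensors follow different quantities at different speeds. ArcLight responds to membrane voltage within roughly tens of milliseconds and reports subthreshold changes as well as blurred spiking. GCaMP3 mainly reports calcium entry during spiking, detects sparse spikes poorly, and decays over several hundred milliseconds. With anaesthetised breaths roughly 300–500 ms apart, ArcLight can largely recover between inhalations, whereas GCaMP3 will sum them.

The main alternative explanation for the ripple is that breathing moves the brain. A fluorescence change of a fraction of a percent could matter, and would survive rejection of obviously moving trials. However, the skull remains closed and is covered with agarose and glass, which limits motion. Both bulbs are also imaged simultaneously at the same wavelengths, so movement or blood absorption should produce broadly similar fractional changes on each side. The nearly flat GCaMP3 baseline argues against such an artefact, provided the traces are compared on the same ΔF/F scale. Mitral/tufted membrane potentials normally oscillate with breathing even in clean air, making a neural origin more likely. Motion is an even poorer explanation for the two larger responses, which depend on odorant and can be checked against the air blanks and breathing record.

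The bulbs could also differ in their actual activity. Yet they share the same breaths, stimulus and anaesthetic state, and a local difference would have to follow sensor identity across six mice, which is unlikely.

She can reasonably conclude that ArcLight resolves the population response to individual inhalations, and probably resting respiration-coupled activity too, while GCaMP3 gives a large but temporally integrated report that merges successive breaths. The flat calcium baseline does not mean the cells are silent. The difference reflects both voltage versus calcium dynamics and the sensors' own kinetics, and neither trace resolves individual cells or spikes.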